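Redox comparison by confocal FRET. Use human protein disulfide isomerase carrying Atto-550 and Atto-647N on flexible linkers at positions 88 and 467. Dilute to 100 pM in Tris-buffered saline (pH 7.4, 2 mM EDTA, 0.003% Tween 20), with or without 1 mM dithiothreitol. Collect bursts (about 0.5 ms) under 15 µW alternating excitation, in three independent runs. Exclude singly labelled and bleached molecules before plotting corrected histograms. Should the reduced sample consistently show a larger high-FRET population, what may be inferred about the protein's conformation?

Energy transfer rises steeply as two dyes approach, and each burst samples one molecule crossing the focus. Positions 88 and 467 lie in the catalytic a and a′ domains, so efficiency reports how those domains are arranged. Dithiothreitol reduces their active-site disulfides. At 100 pM, transfer between separate molecules is negligible, and the flexible linkers help to average dye orientation.

Because only one sample contains dithiothreitol, a direct effect on the dyes is worth sizing up. At 1 mM, even diffusion-limited quenching during an excited state of a few nanoseconds would remove only a few percent of the emission, as a rough upper limit. That could nudge a peak but would not move molecules into a distinct high-FRET population. Alternating excitation also identifies molecules with a missing or bleached dye, and these are excluded from both histograms.

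A consistently larger high-FRET population therefore indicates that reduction shifts the conformational equilibrium towards states in which the labelled sites in a and a′ are closer together. Along this axis, the reduced enzyme is more often compact, or closed, than the untreated enzyme. If the peaks keep their positions while their areas change, reduction is redistributing molecules among existing states, with any motion faster than about 0.5 ms averaged within each burst. Report the high-FRET fraction for each condition, with its spread across the three runs.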